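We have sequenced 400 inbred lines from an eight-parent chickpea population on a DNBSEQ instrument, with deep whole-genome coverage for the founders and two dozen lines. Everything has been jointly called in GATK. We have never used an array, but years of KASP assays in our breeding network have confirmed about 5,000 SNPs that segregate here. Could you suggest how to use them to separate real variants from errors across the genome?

Your two kinds of data arise through different processes. KASP detects an allele by allele-specific PCR, whereas a sequencing call depends on placing short reads correctly. A SNP can therefore give an excellent assay while its reads are mismapped or skewed toward one strand.

That matters because GATK's variant quality score recalibration (VQSR) sees only the sequencing annotations. Trust every assay position, and it learns that those defects are acceptable. Ask it to recover 99.9% of them, and it must set the bar low enough for nearly all the bad ones, letting similar artifacts through everywhere. I would work in this order.

1. Pull the KASP positions, with annotations, out of your raw VCF.
2. Drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3. This is the decisive step, so check the thresholds against your instrument's distributions and tally the survivors.
3. Declare only those survivors as training and truth in VariantRecalibrator. For 95% confidence, Q = −10 log10(1 − 0.95) gives a prior near 13.
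4. Run it on the complete raw VCF, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Try omitting the last, since your lines are closely related.
5. Run ApplyVQSR at 99.9%.
6. Make comparison sets by ordinary hard filtering and by VQSR with every KASP marker, then subtract the SNPs that all three retain.
7. Assemble a benchmark from your deep samples. Require SNPs to pass hard filters and have complete calls, at least two minor allele copies and no more than 20% heterozygosity.
8. See which remainder best matches the benchmark's principal component pattern and linkage disequilibrium decay in those same samples. Tighten the tranche if yours looks smeared or decays too quickly.

The benefit is not well established for your design, so do run those checks.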